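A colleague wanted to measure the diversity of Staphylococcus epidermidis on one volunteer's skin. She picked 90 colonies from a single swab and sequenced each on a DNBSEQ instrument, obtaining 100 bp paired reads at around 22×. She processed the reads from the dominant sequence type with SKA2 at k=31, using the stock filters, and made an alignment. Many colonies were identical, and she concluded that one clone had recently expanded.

Most people would test this conclusion by relaxing the alignment's filter on missing data. That brings back some columns, but it cannot restore bases discarded during the build, where k-mers with fewer than five observations were removed. Her reads provide at most 22 × 70/100, or about 15-fold, k-mer coverage before quality filtering reduces it further. Each colony loses different sites, so most of the diversity could be absent from the alignment.

She needs to return to the reads. Running `ska cov` at k=31 on a range of colonies, including those with the least data, will show where the error peak gives way to true coverage. She should rebuild with `--min-count` at that trough. A value near 3 is plausible, although it is not well established for this instrument, so she should inspect the fits.

She can then use `ska nk` to look for totals well below or above the genome size, and compare distances and missing sites across thresholds. Colonies that stay identical would support recent expansion, allowing for roughly one SNP in ten going undetected. An unstable picture calls for deeper sequencing.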